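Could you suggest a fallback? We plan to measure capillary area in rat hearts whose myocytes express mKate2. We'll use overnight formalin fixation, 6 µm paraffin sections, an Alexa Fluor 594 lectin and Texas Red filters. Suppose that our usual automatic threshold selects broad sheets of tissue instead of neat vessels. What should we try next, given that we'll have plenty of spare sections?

Before adjusting the stain, notice that your plan counts on a harsh treatment having silenced something in the specimen. Such treatments can wreck a great deal while sparing the small part that a detector recognises. In plant cell wall work, alkali strips pectin of the esters that the antibody JIM5 prefers, yet JIM5 can still detect pectin in alkaline extracts.

In your hearts, the possible survivor is mKate2, whose light passes the same filters as your lectin's. Glowing myocytes would join the vessel mask and could exaggerate capillary area severalfold.

In mouse airway, mKate2 can fluoresce by itself after formalin, paraffin and dewaxing. For rat heart that is only a suspicion, and muscle is also autofluorescent, so test it next. Dewax a reporter-positive section and an identically processed reporter-negative one, mount both with only DAPI, and use the same exposure and display settings. Extra signal filling the positive animal's myocytes would indicate surviving reporter. If you see it, stain fresh sections with an Alexa Fluor 647 lectin, excite near 640 nm, and confirm that a reporter-only section scores almost nothing there. Raising the threshold won't separate two similarly bright signals.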